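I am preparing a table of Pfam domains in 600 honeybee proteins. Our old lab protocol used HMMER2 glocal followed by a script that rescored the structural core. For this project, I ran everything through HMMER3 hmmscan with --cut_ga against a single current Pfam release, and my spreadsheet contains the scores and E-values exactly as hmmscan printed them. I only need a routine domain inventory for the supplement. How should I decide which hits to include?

Most people would keep the hits that meet Pfam's gathering thresholds, and that is the right choice here.

Extra calibration would matter if you rescored alignments on fold-critical residues, especially if you then combined HMMER2 glocal and HMMER3 local results. After that rescoring, HMMER3's wrong-superfamily matches tend to appear more significant, so each program needs its own empirical cutoff, with HMMER3's much stricter. Your spreadsheet holds unmodified scores from one program, and those are the scores for which Pfam's curators set their thresholds.

Start from the domain table, where --cut_ga has already applied each family's sequence and domain bit-score cutoffs. Resolve overlapping matches from the same clan in the usual way, keeping the most significant. Then list the protein, Pfam accession, coordinates, bit score and independent E-value for each remaining domain, and flag matches that cover only a small part of the model. In your methods, state the HMMER version, the Pfam release and the use of gathering thresholds. You do not need to add a stricter E-value filter.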